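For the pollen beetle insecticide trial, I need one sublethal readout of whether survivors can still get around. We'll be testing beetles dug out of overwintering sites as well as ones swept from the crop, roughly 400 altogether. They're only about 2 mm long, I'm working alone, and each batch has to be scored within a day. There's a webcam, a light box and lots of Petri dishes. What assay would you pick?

I'd film them walking in Petri dishes on the light box and use distance covered in five minutes. Backlit beetles track well, and walking is fairer than flight, which overwintering beetles may be reluctant to attempt even when untreated.

Put one beetle in each 55 mm dish and film six at once at 1080p, which should make each about 15 pixels long. Give everyone an hour at 20 to 22 °C beforehand, allow five minutes to settle in the dish, then record. At 15 minutes per run, 100 beetles take a little over four hours, and you can track them later in free software such as ToxTrac.

Test at a fixed time after exposure, say 24 hours, and mix treatments within runs. Compare each source with its own solvent controls, because their baselines may differ. Keep motionless survivors as zeros, and report mortality alongside.

Pilot a dozen first. Lock the focus and exposure, check that the box doesn't warm the dishes, and film a dead beetle to set a threshold for tracking jitter. Transfer them with a brush or pooter, without anaesthetic.

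If tracking is troublesome, or controls barely move unprompted, tip each beetle into the centre of a 4 cm circle on filter paper and time its exit, stopping at 60 seconds.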